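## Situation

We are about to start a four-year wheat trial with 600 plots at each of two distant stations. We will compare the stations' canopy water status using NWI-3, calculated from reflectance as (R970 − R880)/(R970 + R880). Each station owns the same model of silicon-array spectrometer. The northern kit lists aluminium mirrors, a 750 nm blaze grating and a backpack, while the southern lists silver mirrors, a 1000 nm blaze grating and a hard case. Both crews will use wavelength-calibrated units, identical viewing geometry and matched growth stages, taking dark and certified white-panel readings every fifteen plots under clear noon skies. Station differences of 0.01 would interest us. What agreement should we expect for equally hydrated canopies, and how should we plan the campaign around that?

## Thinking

My first instinct is that the hardware differences cancel. Aluminium reflects less than silver in this region, and a 750 nm blaze delivers less at 970 nm, but dividing canopy by panel removes any simple sensitivity factor. Wavelength calibration and geometry are already covered. The backpack and case could run at different temperatures, and silicon's response at 970 nm is temperature-sensitive, but only drift between panel readings survives, so I rank that lower.

Does everything counted at 970 nm really have that wavelength, though? The panel sends intense visible light into the spectrometer, and some scatters onto the infrared pixels. Any imperfectly blocked second-order light from 485 nm lands there too. Silicon responds weakly at 970 nm, and atmospheric water dims the sunlight there, so a small leak could be an appreciable share of the signal. The dark reading cannot remove it, because it disappears when the light does.

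Now I point the instrument at wheat. The leaves absorb most of the visible light while reflecting the infrared, so the contamination largely vanishes. The panel reading is inflated proportionally more than the canopy reading, and R970 comes out too low. R880, with its stronger true signal, suffers less. The index becomes more negative and the crop looks wetter.

The northern optics favour visible light over 970 nm more than the southern optics do, so I expect the larger error there. How much would matter? The index shifts by about half the fractional error in the band ratio, so a difference of just 2% produces the whole 0.01. Six hundred plots will not average away a bias attached to the station.

I therefore expect the north to read wetter at equal hydration, possibly by 0.01 or more. I am moderately confident of the direction and unsure of the size. Before starting, I would fit both units with matching long-pass filters cutting on near 800 nm, then run them side by side over wet and dry wheat, requiring agreement within about 0.003.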